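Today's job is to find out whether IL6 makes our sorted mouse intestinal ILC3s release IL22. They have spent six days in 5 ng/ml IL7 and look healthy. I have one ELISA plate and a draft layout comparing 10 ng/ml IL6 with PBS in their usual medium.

My PBS wells could read blank even while IL7 boosts the treated wells, so subtracting them might exaggerate what IL6 does alone. That synergy rests on one lymphoma line, making it something to check here.

I'll wash away IL7 and plate four conditions: PBS, IL6, IL7 and both. Then I'll compare IL6 minus PBS against both minus IL7. A reproducibly bigger second difference suggests cooperation. I'll also compare IL22 per living cell and confirm that IL23 still works without IL7, since starving the cells could create that gap too.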